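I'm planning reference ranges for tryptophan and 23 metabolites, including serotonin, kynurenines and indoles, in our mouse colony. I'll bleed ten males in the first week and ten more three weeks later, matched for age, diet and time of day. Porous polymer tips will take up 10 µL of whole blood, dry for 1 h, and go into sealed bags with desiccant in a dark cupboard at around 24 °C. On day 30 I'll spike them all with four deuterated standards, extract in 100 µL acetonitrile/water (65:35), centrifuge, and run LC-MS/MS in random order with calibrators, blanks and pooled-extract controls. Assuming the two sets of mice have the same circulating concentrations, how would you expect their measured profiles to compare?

If I imagine these reference ranges turning out wrong despite perfect controls, I end up back at the cupboard. The deuterated standards arrive on day 30, the calibrators needn't have aged, and the pooled controls begin as extracts, so none of them sees what happened in storage. The first set will have waited roughly 23 to 30 days and the second 2 to 9, and randomising injections can't remove that difference.

How much loss would matter? To stand out against variation between mice, I'd need roughly 20% over the extra three weeks, equivalent to a half-life of about two months. Liquid blood could easily do that, but drying largely stops enzymes, desiccant restricts hydrolysis and molecular movement, and darkness prevents photochemistry. Any loss during the drying hour is shared by both sets. For tryptophan, kynurenine, kynurenic acid and most of the panel, I'd expect the extra loss to fall short of that threshold. Oxygen remains, though, so I'm less sure of easily oxidised compounds such as 3-hydroxykynurenine, 3-hydroxyanthranilic acid and, to a lesser degree, the 5-hydroxyindoles.

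I also wonder whether older blood extracts less completely, which standards spiked on the day would miss. However, both sets will be thoroughly dry, and these small molecules should dissolve well in a solvent containing 35% water, so I doubt that this would create a large gap.

I'd therefore expect broadly matching profiles, with most differences within ordinary animal and assay variation and no large, panel-wide drop in the older set. If anything does differ, it will probably be an oxidation-prone metabolite reading lower in the first ten mice. Before adopting ranges for those few, I'd load tips from one blood pool in week one, store half in the cupboard and half at −80 °C, and extract them together on day 30.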